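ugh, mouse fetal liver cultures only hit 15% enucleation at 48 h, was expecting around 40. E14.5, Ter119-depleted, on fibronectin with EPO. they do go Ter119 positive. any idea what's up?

My first suspect is the medium schedule, if EPO stays in for all 48 h. The usual protocol gives about a day in IMDM with 15% FBS, 1% BSA, holo-transferrin (200 µg/mL), insulin and EPO (2 U/mL), then switches to IMDM with 20% FBS without EPO. If you already do that, or it doesn't help, work through these:

1. They may just be late, since Ter119 comes up well before enucleation. Read again at 60 and 72 h, and keep dexamethasone and SCF out because they delay maturation.
2. They may be overcrowded, as they divide four or five times. Seed around 100,000 per mL and feed at 24 h.
3. Serum or iron may be limiting, especially if pellets are pale. Try fresh holo-transferrin and another FBS lot.
4. You may be losing reticulocytes at readout. They detach from fibronectin, so pool the supernatant with the adherent cells, and lower the FSC threshold.

The quickest check is a cytospin of the whole well. Plenty of reticulocytes means a flow problem, large healthy erythroblasts suggest delay, and condensed nuclei with lots of death point to density or medium. Next prep, compare the medium switch and two densities side by side, with fresh fetal liver as a gating control.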